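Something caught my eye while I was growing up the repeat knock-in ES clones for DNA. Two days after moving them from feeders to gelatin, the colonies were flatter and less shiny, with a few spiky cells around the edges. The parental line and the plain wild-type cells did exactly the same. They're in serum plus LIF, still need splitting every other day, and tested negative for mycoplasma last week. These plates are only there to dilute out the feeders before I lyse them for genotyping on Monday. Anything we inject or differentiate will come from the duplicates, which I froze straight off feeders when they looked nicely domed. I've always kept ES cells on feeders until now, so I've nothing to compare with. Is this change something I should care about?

No, that's a normal response to coming off feeders. ES cells in serum plus LIF spread out more on gelatin, so the colonies look flatter and less shiny, and a few spiky cells at the edges are the usual low level of differentiation or leftover feeders. Your parental and wild-type cells did the same, which points to the change of surface rather than the knock-in.

A little differentiation won't affect the genotyping, and the cells you'll inject or differentiate are safely frozen. Keep feeding daily with your usual LIF medium, split when they need it, and lyse on Monday as planned.

If the feeders are still noticeable at the last split, let the suspension settle on an uncoated tissue culture dish for about 30 minutes, then move the unattached cells to gelatin. Feeders stick first, so this reduces the wild-type DNA they contribute to your PCR.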